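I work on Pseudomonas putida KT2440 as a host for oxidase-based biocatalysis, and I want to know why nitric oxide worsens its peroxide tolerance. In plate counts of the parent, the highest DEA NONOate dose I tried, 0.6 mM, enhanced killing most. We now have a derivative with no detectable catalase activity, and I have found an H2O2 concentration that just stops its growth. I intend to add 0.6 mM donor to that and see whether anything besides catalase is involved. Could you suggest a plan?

Give priority to a much lower donor dose. In E. coli K-12, nitric oxide sensitizes through respiratory arrest at doses far below those that fully inhibit catalase, and it also protects against peroxide. Once catalase is gone, a high dose can cancel its own sensitizing effect. That pattern may not hold in P. putida, but a null result at 0.6 mM could not exclude it.

1. Use an oxygen electrode to find the smallest donor dose that stops your derivative respiring in the assay medium.
2. Test zero, that dose, about twice and five times that dose, and 0.6 mM. Without an electrode, start near 0.06 mM.
3. Cross these with 0, 0.5, 1 and 1.5 times your growth-arresting peroxide concentration.
4. Calculate I = log10[S(both) / (S(donor) × S(H2O2))], where S is the surviving fraction, and plot it against donor dose.

Negative values at low doses show catalase-independent sensitization even if they vanish higher up. Report no detectable additional target only if no combination sensitizes.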